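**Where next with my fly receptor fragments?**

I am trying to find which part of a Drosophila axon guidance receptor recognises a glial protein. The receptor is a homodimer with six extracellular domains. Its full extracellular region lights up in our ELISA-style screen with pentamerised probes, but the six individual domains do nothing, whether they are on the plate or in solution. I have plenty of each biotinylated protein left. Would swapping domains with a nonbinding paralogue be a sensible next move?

**Accepted answer**

First use those leftovers for surface plasmon resonance, all six of them. Pentamer screens can miss a homodimer's binding domain in both orientations even though it binds normally on a chip. The evidence is thin, but checking requires no new receptor constructs.

Put matched molar amounts of each domain, the full ectodomain and a tag-only control on streptavidin surfaces. Flow freshly gel-filtered glial protein monomer over them at 0.1 to 10 times the intact KD. A domain showing specific, saturable binding near that KD carries the main site. Consider chimeras or forced dimers only afterwards.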